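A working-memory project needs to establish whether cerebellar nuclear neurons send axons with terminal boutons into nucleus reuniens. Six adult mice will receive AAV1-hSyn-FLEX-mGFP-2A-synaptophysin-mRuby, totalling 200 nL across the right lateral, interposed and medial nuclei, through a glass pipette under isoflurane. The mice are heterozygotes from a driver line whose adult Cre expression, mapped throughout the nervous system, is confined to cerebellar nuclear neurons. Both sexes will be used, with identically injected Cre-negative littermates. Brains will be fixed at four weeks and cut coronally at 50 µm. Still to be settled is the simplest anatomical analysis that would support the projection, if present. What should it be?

The claim requires that labelled axons in nucleus reuniens originate in the cerebellar nuclei and bear boutons there. Origin could be questioned because AAV1 can cross synapses and travel retrogradely, and four weeks allows time for both. However, this vector carries a Cre-dependent reporter and no recombinase. Any genome reaching a thalamic, midbrain or precerebellar neuron should stay silent, since adult Cre is confined to cerebellar nuclear neurons. Spillover into cerebellar cortex is harmless for the same reason, and the Cre-negative littermates will reveal any leak.

Transient Cre expression during development would matter with an inherited reporter, which records it permanently. Here the cassette arrives in adulthood, so only the mapped adult pattern applies. The survival period is also suitable, being long enough for membrane GFP and synaptophysin to fill distant terminals, with little reason to expect hSyn expression to fade.

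The remaining question is whether fibres terminate or merely pass through, since cerebellar axons supply neighbouring ventromedial and intralaminar thalamus. Synaptophysin-mRuby accumulates over the weeks, and some will be in transit along axon shafts, so an isolated red speck is weak evidence. Bright puncta within swellings of green axons, especially along branches and at endings, are the distinction this construct is designed to provide. Optical sectioning resolves that relationship within a 50 µm slice, while a nuclear counterstain, the third ventricle and the mammillothalamic tracts suffice for atlas alignment.

The analysis will therefore be direct confocal imaging of a regularly spaced, counterstained series through reuniens on both sides, with stronger labelling expected on the left. For each mouse, it will document the injection site and the presence of mGFP axons bearing mRuby-positive varicosities inside the nuclear boundary, alongside littermates imaged at identical settings. Consistent labelling across animals, absent from controls, would support the anatomical projection with high confidence, and no additional tracing is required.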